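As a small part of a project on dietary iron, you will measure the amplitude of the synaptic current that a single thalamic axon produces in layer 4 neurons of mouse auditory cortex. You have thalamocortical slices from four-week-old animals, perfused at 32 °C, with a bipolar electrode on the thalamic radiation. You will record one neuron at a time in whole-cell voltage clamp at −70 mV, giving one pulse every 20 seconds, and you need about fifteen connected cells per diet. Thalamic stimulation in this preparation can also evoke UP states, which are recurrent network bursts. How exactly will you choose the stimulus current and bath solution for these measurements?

The quantity sought is a unitary current, so the main concern is anything else that could pass for one axon's response. The strongest rival is two axons recruited together. A fixed current, or a fixed multiple of threshold, would allow this because electrode contact and fibre survival vary between slices. Setting the current for each cell largely removes the problem, since a single fibre appears abruptly, with successes interspersed among failures, and its success amplitude stays steady over a small further increase.

A second rival is input from another cortical neuron, reached polysynaptically or by antidromic activation of corticothalamic axons. Polysynaptic events arrive later and with more jitter, while corticothalamic fibres generally conduct more slowly and need stronger shocks. Threshold stimulation and a short, fixed latency therefore count against both.

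UP states could add network current, but they depend on recruiting enough cortical cells to sustain firing, which one or a few thalamic axons will seldom do. When one is evoked, it generally develops after the monosynaptic peak, and twenty seconds allows recovery. Suppressing bursts with high divalent concentrations would alter release and axonal threshold for little gain. Inhibition also needs no blocker, because it arrives a synapse later and blocking it would encourage bursting.

Use standard ACSF containing, in mM, 125 NaCl, 2.5 KCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 25 glucose, 2 CaCl₂ and 1 MgCl₂, without drugs. For each cell, raise the current until short, fixed-latency, all-or-none responses appear on about half the trials, with unchanged amplitude at slightly higher current. Average about twenty successes arising from a quiet baseline. This ordinary minimal stimulation is very likely to serve for both diets.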